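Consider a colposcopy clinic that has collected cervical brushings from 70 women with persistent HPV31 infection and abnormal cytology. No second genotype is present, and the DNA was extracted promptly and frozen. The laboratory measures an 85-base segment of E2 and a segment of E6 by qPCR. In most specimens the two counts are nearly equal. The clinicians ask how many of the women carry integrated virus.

Reporting the equal-count specimens as episomal would probably misclassify around one in ten of them. Their results mean only "no E2 disruption detected", because a circle opened anywhere outside those 85 bases still amplifies normally.

The remedy is to make nearly every likely break interrupt an amplicon. Cover E1, E2, E4/E5, L2 and L1 with five HPV31-specific products of 1–2 kb, leaving as little between them as possible. Quantify these and a length-matched E6/E7 product separately, using hydrolysis probes, prolonged extension and individual standard curves. The lowest of the five ratios to E6/E7 determines the provisional call: integrated below 0.1, mixed from 0.1 to 0.9, and presumed episomal above that. Relax the 0.9 limit if intact controls fail it. Such coverage removes roughly two thirds of the misses with little cost in specificity.

Some uncertainty remains. Plentiful episomes can mask an integrant, so negative results at more than a few dozen copies per cell need a caution. Verify selected calls by junction sequencing, and never take a negative as excluding precancer.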